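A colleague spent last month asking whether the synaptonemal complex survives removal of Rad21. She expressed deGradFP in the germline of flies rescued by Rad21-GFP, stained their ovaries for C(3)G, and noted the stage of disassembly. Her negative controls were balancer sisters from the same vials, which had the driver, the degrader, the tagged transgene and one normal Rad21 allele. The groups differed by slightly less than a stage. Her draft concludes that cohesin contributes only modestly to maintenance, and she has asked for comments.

The word "modestly" is premature, because the balancer sisters also lose Rad21. A null heterozygote assembles its complex from protein that stays intact, whereas these sisters incorporate tagged subunits that are later removed. That can produce roughly half the full phenotype, so subtracting their timing could conceal about half the effect.

She should relabel them as a partial-loss group. The most important addition is a set of females of each target genotype lacking the driver or degrader. Keeping that transgene heterozygous in the parent will supply them. She should then score about 30 ovarioles per genotype and compare each induced group with its own uninduced match by a Mann-Whitney test.

She also needs to confirm normal initial assembly. Flies expressing the degrader with only wild-type Rad21, and uninduced null/+ flies, should both agree with the new baseline. TEV cleavage at two separate positions would provide independent confirmation.

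Findings elsewhere are mixed, so comparing induced and uninduced heterozygotes will be her check on whether this happens in her stocks.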